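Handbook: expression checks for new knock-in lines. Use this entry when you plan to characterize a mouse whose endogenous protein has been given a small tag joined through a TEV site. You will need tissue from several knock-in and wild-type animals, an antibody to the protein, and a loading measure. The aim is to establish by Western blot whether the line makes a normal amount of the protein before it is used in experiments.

The customary comparison of untreated lysates can mistake weak detection for low expression. GluA2 with one N-terminal insert looks smeared and depleted until cleavage restores a single, wild-type-strength band. The mechanism and its reach to other proteins are unsettled, so test each line.

1. Pick an antibody to the retained portion, so it still binds after digestion.
2. Lyse without SDS, heat or iodoacetamide, which disable TEV.
3. Incubate each lysate with TEV and, separately, vehicle for 1 hour at 30°C. Include wild type to reveal unintended effects. Pilot 1:50 TEV to protein by mass, pH 8, 1 mM DTT.
4. Denature and blot everything together in the linear range, so signals are comparable.
5. Require one band near wild-type size, no anti-tag signal and unchanged wild type. Otherwise, fix the digestion.
6. Quantify whole band regions so smears count, normalize, and calculate genotype ratios with confidence intervals.
7. Judge abundance from cleaved samples. Confirm a persistently low ratio independently, since some lines do express less. If both ratios sit tightly near one, use ordinary blots. If cleavage shifts the ratio beyond replicate scatter, keep cleaving.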